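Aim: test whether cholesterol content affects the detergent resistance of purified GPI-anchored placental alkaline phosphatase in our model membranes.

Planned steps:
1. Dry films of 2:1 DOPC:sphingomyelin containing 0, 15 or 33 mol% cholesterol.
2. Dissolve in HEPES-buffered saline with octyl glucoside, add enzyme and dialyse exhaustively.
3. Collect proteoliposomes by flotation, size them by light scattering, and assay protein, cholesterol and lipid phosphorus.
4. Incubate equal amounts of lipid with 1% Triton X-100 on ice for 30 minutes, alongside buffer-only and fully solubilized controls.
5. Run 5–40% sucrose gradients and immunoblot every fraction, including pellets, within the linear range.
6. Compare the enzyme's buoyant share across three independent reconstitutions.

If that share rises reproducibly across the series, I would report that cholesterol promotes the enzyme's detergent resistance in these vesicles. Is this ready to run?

Your interpretation depends on whether the three preparations meet the detergent on comparable terms. Octyl glucoside dialysis can incorporate cholesterol incompletely and give different vesicle sizes or protein yields at each composition. You measure all of those after flotation, though, which also removes unincorporated enzyme. Poor reconstitution is therefore unlikely to be mistaken for solubilization, and exhaustive dialysis should leave little of a detergent with such a high critical micelle concentration.

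Adding cholesterol also changes what equal lipid means. At fixed total lipid, sphingomyelin falls from about 33 to 22 mol%, which would tend to work against your predicted rise. At fixed phosphorus, total lipid increases by about half, lowering the detergent-to-lipid ratio. That would matter near saturation, but 1% Triton is roughly 16 mM, a large excess at usual analytical lipid concentrations. The ratio of DOPC to sphingomyelin stays constant either way.

The gradient could mislead if resistant material floated at one composition and sank at another. In particular, cholesterol-free sphingomyelin can form a resistant gel on ice, and small or protein-rich remnants might band differently. Because you blot every fraction and the pellet, such material would remain visible in the accounting. The buffer-only controls show whether each preparation floats to begin with, and the solubilized controls locate released enzyme. Inward-facing enzyme could bias an activity assay, but a denaturing blot detects both orientations, and Triton should breach vesicles this rich in DOPC.

Finally, chilling and Triton can themselves promote ordered domains. That would undermine a claim that the enzyme occupied rafts before extraction, or does so in cells. Your claim concerns detergent resistance in these vesicles, which is what the procedure measures.

I would run it as planned. I am fairly confident that the risk of a spurious trend is low, and a reproducible rise in buoyant share, read against your existing controls and measured compositions, would support the statement that cholesterol promotes the enzyme's detergent resistance in these vesicles.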